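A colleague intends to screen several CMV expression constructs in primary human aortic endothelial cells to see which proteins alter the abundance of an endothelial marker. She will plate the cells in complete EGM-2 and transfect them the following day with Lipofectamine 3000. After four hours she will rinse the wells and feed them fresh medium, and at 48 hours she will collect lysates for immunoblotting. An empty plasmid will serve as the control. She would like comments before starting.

**Review**

Her timing is sound, but the medium needs one addition. As written, the protocol will produce scarcely any overexpression in this cell type, so active proteins could be scored as inactive. Twice the plasmid would not be a dependable remedy in day-old cultures.

She should introduce MRT67307 at 5 µM just before the complexes, starting with 0.2 µg DNA for every 80,000 cells. Most importantly, **the fresh medium at four hours must also carry 5 µM MRT67307**. She should then wash the compound out at approximately 24 hours and keep her 48-hour harvest. That schedule yields around four- to fivefold more transgene protein. A pretreatment by itself, or a dose that ends at the rinse, leaves expression as low as before.

The compound inhibits TBK1 and IKKε, though whether it helps by dampening DNA sensing or through another target is still an open question. Her empty-plasmid wells need exactly the same treatment, because it might also influence her marker. I recommend running the screen with the inhibitor in every well for the first day.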